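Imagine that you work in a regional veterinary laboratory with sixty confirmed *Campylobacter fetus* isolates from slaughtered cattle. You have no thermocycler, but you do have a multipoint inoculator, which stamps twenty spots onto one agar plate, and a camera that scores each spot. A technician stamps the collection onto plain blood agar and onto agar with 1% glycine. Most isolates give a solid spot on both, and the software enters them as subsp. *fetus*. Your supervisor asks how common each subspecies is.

Before you answer, ask what a solid spot proves. It proves that the organism tolerates 1% glycine, and subsp. *venerealis* can tolerate 1.1%. However accurate the camera is, both subspecies can look the same on that plate. Your totals are therefore likely to understate the one that causes bovine genital campylobacteriosis.

The remedy is to stamp a series of concentrations and demand growth above 1.1% before you accept the name *fetus*.

Start with the agar. A sensible set is 0, 1.0, 1.1, 1.2, 1.3 and 1.5% weight per volume. Remember the blood when you calculate, because adding it afterward without allowance can dilute a plate by much of the step you are trying to measure.

Next, bring every suspension to McFarland 1 and stamp each level twice. Give three pins on every plate to genetically typed controls: a *fetus*, a classical *venerealis* and a biovar intermedius. Incubate microaerobically for about three days at 36–37°C.

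Read those controls first. All three must grow at zero, and only *fetus* should continue past 1.1%. The evidence for this threshold is slim, the series is unvalidated, and pins deliver a different inoculum from a loop, so this is how you learn whether it works on your equipment.

Now note the last concentration at which each isolate clearly grows, and add two tests, selenite reduction and H2S production in cysteine medium. An isolate that passes 1.1% and is positive in both is presumptively *fetus*. If it has the same reactions but cannot pass 1.1%, call it presumptive intermedius. If it cannot pass 1.1% and both reactions are negative, it is presumptively classical *venerealis*. Hazy spots and other combinations need repeating or referral.

Finally, give your supervisor the totals together with the concentrations used, and send away every suspected *venerealis*, intermedius included, for genetic confirmation.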